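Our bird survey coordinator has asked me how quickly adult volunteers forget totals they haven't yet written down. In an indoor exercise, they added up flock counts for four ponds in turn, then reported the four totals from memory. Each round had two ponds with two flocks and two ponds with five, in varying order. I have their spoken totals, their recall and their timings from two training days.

Ordinarily I'd regress recall on time spent adding afterward, but that gives the longest waits mostly to two-flock totals, which may be easier to remember anyway. Forgetting could disappear from view. Children recall multi-step answers worse; for adults that's uncertain, so I'll measure it.

My model is logit(probability correct) = volunteer intercept + categorical position + day + b × own pond has five flocks + d × subsequent adding time. If removing b moves d toward zero or makes it positive, I'll suspect masking. The coordinator gets the adjusted d, with b reported separately.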